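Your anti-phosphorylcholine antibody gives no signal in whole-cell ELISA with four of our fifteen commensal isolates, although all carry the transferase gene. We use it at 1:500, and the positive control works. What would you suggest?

My best bet is that those four isolates aren't displaying phosphorylcholine. Its expression is often phase variable, so carrying the transferase gene doesn't guarantee a signal. I'd consider these causes in order:

- The pathway may be switched off or incomplete. Sequence the locus from the culture you assayed, looking for frameshifted repeats and missing genes. In Haemophilus the switch is usually in the kinase gene licA, while in commensal Neisseria it is also worth checking the whole lic locus. If the transferase has a single-base repeat, compare its length with your positives. Even one extra codon can inactivate the enzyme, so treat other in-frame lengths as unresolved until assayed in several isolates. Colony immunoblots can reveal rare positive variants to restreak.
- The cells may lack choline. Grow all isolates to the same phase in one batch of choline-supplemented medium.
- They may coat poorly or wash off. Check retention with crystal violet or an antibody against the species.
- The epitope may be scarce or masked. Try 1:100 and 1:250 alongside 1:500, with secondary-only controls.

The quickest first test is a dot blot of intact and boiled cells from all four, alongside a positive isolate. Signal from intact cells points to the ELISA coating, signal only after boiling suggests masking, and no signal suggests little or no expression. Block with BSA, since milk contains choline compounds that can compete.

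If the results remain ambiguous, mass spectrometry of the relevant surface fraction can establish whether the modification is present. Check that the molecule carrying it is there too, since its expression can switch independently.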